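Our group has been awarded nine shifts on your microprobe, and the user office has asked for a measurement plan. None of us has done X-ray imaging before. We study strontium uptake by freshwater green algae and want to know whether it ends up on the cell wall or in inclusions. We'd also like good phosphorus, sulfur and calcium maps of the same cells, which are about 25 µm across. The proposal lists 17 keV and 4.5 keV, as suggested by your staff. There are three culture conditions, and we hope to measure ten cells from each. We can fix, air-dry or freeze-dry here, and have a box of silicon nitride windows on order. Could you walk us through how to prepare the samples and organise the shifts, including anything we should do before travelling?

I'd freeze-dry unfixed cells, since fixation can leach strontium and calcium. Settle them on poly-L-lysine-coated windows, rinse for seconds in deionised water, blot and plunge-freeze, ideally in liquid ethane. Prepare three windows per condition, plus air-dried backups and a blank. Photograph isolated cells relative to a window corner, and travel with desiccant.

Allow one shift for setup, three at 17 keV for strontium, then four at 4.5 keV for phosphorus, sulfur and calcium in the same cells, and one spare. Keep that order, because low-energy X-rays are absorbed more strongly and may shrink even dried cells, spoiling the overlays. This varies between setups, so check by mapping a spare cell twice at 4.5 keV.

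Alternate between conditions, starting with 0.5 µm steps and 0.3 seconds per pixel, roughly 25 minutes per cell. Shorten the dwell if cells shrink. Wall binding should give a rim, and inclusions spots.

Before travelling, practise on spare windows, and ask us about helium for the light elements and tilted views to confirm that spots are internal.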